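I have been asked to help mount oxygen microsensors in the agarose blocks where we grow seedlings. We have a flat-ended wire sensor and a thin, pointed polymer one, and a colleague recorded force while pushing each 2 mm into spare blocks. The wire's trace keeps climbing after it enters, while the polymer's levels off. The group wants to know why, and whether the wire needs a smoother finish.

Polishing assumes that the wire is rubbing, which these traces cannot establish. A flat end can open branching, conical cracks and squeeze the gel ahead, while a fine point tends to cut a straight slit at almost steady force. That alone can change the slope by tens of times or more. Still, friction can supply most of a peak load, so I need to examine both.

First I'll film insertions with DiI, at 2 mg/mL in ethanol, which enters cracks after a few seconds and leaves intact gel unstained. I'll compare tip depth with stage travel too, since cones would leave our sensor shallower than intended. Then I'll record withdrawal, where a substantial pull suggests friction or adhesion.

Cones with little pull would argue for a sharper, thinner tip. A straight slit with a strong pull would justify work on the surface. I may find that we need both.

Findings vary among labs, and the evidence for wires is preliminary, so I'll check both sensors in our own growth gel before recommending anything.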